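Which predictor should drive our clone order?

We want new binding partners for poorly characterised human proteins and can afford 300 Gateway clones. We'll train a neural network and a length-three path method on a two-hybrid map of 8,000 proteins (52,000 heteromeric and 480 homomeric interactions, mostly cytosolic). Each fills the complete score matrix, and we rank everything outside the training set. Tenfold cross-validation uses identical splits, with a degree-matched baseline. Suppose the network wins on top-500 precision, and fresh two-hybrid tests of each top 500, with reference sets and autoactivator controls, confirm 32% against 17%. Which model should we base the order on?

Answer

A gap of 160 confirmed pairs against 85 is far beyond sampling noise, and identical splits and fresh tests make leakage an unlikely explanation. Your autoactivator controls and degree-matched baseline address the obvious ways of winning through bad baits or popular hubs. Two-hybrid also favours soluble proteins that reach the nucleus, but both methods faced the same assay, and your map is mostly cytosolic. I believe the network is better at picking pairs that test positive.

Whether those positives are new partners is less clear, because a complete score matrix includes the diagonal. Your map has 480 self-interactions among 8,000 possibilities, or 6%, against 52,000 among roughly 32 million heteromeric pairs, or 0.16%. Self-pairs are therefore about 37 times likelier to be positive, and some 7,500 remain eligible for ranking. A network can easily learn to reward two identical inputs, and may do so automatically if it scores embedding similarity. A length-three method has no comparable shortcut, since it needs paths leading back to the starting protein.

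Homodimers would count as successes in cross-validation, could confirm honestly at the bench, and would pass your controls, all without giving any protein a new partner. Purely as an illustration, if 200 of the network's picks were self-pairs confirming at 55%, its other 300 would be confirming at about 17%. Your whole advantage would be gone. I can't tell whether that has happened, but it is plausible enough that I wouldn't spend 300 clones on the pooled figure.

Remove self-pairs from both rankings and recompute cross-validation precision and the confirmation rates from the results you already have. As you do so, check that the lead holds among pairs involving your poorly characterised proteins. This should take an afternoon and no new experiments. Then order from whichever model confirms better on heteromeric pairs, with the diagonal masked. If few self-pairs turn up, that will very probably be the network.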